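On a detached tomato leaf, grey mould that is poor at disarming reactive oxygen makes nearly normal lesions. On attached bean leaves it struggles. Possibly the tomato leaf fights back less, although this is untested.

Likewise, activating spinal support cells called astrocytes makes male rats oversensitive to touch if they are dosed awake. Dosing under anaesthesia can abolish the effect, probably because early touch and movement are missing. Each negative comes from a setting that may lack a necessary input.

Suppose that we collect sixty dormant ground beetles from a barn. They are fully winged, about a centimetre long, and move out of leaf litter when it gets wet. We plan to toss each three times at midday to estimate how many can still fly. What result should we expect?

Here too, a response is sought without its natural prompt, so it may stay hidden. The toss corresponds to the tomato leaf, and wetness to the rat's missing touch. Suspect a count that is too low, possibly zero.

Dormant darkling beetles can ignore tossing yet fly from a wet surface, probably to reach dryness. For ground beetles this needs checking. Half cover an earthen tile with water in a tray, clear of the walls, and put about twenty beetles on its wet top. Compare takeoffs with a separate tossed group. If they simply wade off, try another escape stimulus.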